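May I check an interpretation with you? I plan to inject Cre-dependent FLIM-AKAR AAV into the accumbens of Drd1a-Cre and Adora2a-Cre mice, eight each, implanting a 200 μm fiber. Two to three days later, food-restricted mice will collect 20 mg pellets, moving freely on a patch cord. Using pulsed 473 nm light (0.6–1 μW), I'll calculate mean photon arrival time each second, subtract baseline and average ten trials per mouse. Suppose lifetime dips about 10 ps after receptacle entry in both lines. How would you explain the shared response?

I would suspect an optical artifact, because two to three days is too early for useful sensor expression. The AAV has to become double-stranded, undergo Cre recombination and build up protein, which usually takes two to four weeks.

Could movement or autofluorescence really shift a lifetime, though? With a bright sensor, lifetime is fairly insensitive to intensity changes. Here, most photons will probably come from the fiber, patch cord and freshly injured tissue, and mean arrival time is a weighted average of those sources. If two differ by 1 ns, shifting just 1% of the photons between them gives 10 ps. Cord bending or blood flow changes at the receptacle could do that, and averaging would preserve it because it recurs on every trial.

The matching direction fits too. Reward dopamine should raise PKA activity and shorten lifetime in D1 cells, but shouldn't do so in D2 cells.

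I'd wait three to four weeks, confirm photon counts well above those of uninjected implanted mice, and repeat alongside the non-phosphorylatable T391A sensor.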